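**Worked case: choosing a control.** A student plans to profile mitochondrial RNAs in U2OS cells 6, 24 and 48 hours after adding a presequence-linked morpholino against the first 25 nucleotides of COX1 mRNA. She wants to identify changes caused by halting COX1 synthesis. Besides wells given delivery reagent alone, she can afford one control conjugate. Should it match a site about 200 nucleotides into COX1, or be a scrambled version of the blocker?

The treatment does two things at once: it occupies an RNA, and it prevents that RNA from being used. Either could conceivably alter the RNA's abundance without cutting it. A control that removes both actions together cannot say which one matters.

This would be a small concern if the target's level were sure to stay constant. In human cells, however, a COX1 blocker can bring about a rapid, pronounced loss of COX1 mRNA, which may be the largest change in her profile. A scrambled conjugate neither binds nor blocks. With only that comparison, she could dismiss the loss as an artifact of binding, or credit it to translation without grounds.

She should order the internal-site conjugate, which is expected to leave both translation and transcript intact. She should use both conjugates at matched doses, starting near 2 µM, and label new mitochondrial proteins under emetine to verify that only the blocker stops COX1 synthesis.

Translation dependence remains an interpretation, so she should also test thiamphenicol, alone and with the blocker, measuring synthesis and mRNA. Loss with the drug but not the internal conjugate would support it. Laboratories obtain conflicting results with such drugs, for unknown reasons, so if thiamphenicol fails to lower the RNA, she should not reject the morpholino result on that ground alone.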